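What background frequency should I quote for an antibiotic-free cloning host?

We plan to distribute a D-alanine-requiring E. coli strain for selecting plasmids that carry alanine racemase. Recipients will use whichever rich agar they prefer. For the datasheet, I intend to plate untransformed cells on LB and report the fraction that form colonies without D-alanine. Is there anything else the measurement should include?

Your recipients won't all use LB. Certain E. coli requiring wall precursors produce roughly tenfold more D-alanine-independent colonies on brain-heart infusion agar containing sucrose and magnesium, so check yours there too.

Combine equal volumes of separately autoclaved infusion (75.2 g/L, plus 20 g/L agar) and sucrose (200 g/L, plus 10 mM MgSO4). Plate washed cells on both agars, with and without D-alanine. Once counts settle, divide unsupplemented by supplemented counts for each, allowing for dilution. Confirm colonies by restreaking on their selective agar. List both frequencies, and quote the higher confirmed one as your background.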